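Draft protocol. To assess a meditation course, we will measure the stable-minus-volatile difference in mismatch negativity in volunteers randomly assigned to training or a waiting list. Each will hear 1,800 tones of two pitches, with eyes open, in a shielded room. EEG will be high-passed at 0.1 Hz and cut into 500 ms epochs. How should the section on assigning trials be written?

Comments. Self-selection usually troubles meditation research, but random assignment deals with it here.

The unwritten section controls how many observations support a small, repeatedly subtracted outcome. Each subtraction adds uncertainty, so exclusions that are harmless for the original response can mask differences in it. Adopting the traditional five identical predecessors would leave only 50–60 lightly filtered trials per cell. The mismatch would be plain, but its phase dependence could be missed, and an effective course could be judged inert. Retaining more trials helps, although the size of any training effect is unknown. Write the section as follows.

1. Accept as a deviant every pitch change following at least two identical tones, in both phases and groups.
2. Use the third tone of each run as the standard.
3. Count each cell in the actual stimuli, allowing for artefacts, and do not treat 50 as sufficient.
4. Fix the two-tone rule in advance as primary, and repeat with five to compare estimates and confidence intervals.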